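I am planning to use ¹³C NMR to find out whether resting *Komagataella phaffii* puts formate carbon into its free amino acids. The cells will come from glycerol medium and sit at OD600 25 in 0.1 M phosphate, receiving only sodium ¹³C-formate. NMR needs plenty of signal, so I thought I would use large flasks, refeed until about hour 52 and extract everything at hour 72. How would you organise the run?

A weak spectrum from that extract would make the cells look poorer at assimilating formate than they are. Under your conditions, label in the free metabolites builds up and then recedes, leaving less at 72 hours than at 24 even with refeeding. The change is in the metabolites themselves, so it affects NMR just as it does mass spectrometry. Methionine keeps its label, which means a good methionine resonance could falsely reassure you.

I would organise the run around a one-day extraction.

1. Prepare replicate flasks with 30 mM sodium ¹³C-formate, plus matching flasks with ordinary formate. To get more material, increase the culture volume while keeping the density and aeration the same.
2. At hours 7, 17 and 22, measure the formate left and replace enough to reach 30 mM. These timings are serviceable, though nobody has shown them to be the best.
3. Quench at hour 24, extract the free metabolites and concentrate them into a small volume.
4. Acquire all spectra with identical quantitative settings and an internal standard. Add scans if sensitivity is limiting.
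5. Normalise the serine, glycine and aspartate integrals to the standard and to biomass, and compare them with the natural-abundance controls. Measure pool sizes too if you want fractional enrichment.

Should you later change the feeding or buffer in the hope of labelling for longer, first run a pilot in duplicate with unlabelled controls. Take one sample at 24 hours and another at the intended finish, each 2 hours after adding formate, and compare enrichment in those three amino acids.

Two samples that look like the controls settle nothing, so sample sooner. Clear enrichment that stays level or grows justifies the later finish, provided you copy the pilot's feeding through to its final addition. A decrease beyond replicate variation and measurement error shows that label is being lost, without telling you why, and sends you back to 24 hours.

For the present run, book the spectrometer for extracts made at hour 24.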